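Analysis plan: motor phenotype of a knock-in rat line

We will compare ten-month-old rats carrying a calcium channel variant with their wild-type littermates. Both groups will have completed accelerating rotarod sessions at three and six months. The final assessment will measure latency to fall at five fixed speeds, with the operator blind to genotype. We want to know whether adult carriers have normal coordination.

A hasty report would turn equal latencies into "coordination is normal", although equally practised groups can perform alike while one is impaired. Pgc1α SINE knockout mice with rotarod experience keep up with controls throughout a demanding fixed-speed series, yet show a deficit on an unfamiliar reversing rod. Whether this extends to rats is unsettled, so the mouse procedure will be our starting point.

We will first check in separate wild-type rats that the settings are challenging but manageable. Each study rat will then receive two trials at 10 rpm, with direction reversing about every 15 seconds and a limit of 5 minutes per trial. The fixed-speed assessment will run in the same week, so that age cannot explain a disagreement between tasks.

For each task, we will estimate the genotype difference in latency and its confidence interval, treating the rat as the unit. Every null result will be accompanied by the earlier protocols, trial counts and ages.

If carriers fall sooner during reversals, we will report impairment on that task. We will describe coordination as normal only if they match their littermates on both.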